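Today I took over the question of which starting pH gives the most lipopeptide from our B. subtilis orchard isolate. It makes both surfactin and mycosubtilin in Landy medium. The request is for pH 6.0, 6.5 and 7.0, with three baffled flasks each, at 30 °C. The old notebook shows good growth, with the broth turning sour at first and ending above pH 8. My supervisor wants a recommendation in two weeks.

I will use 100 mM MOPS as the sole buffer across the series. The pKa table points to MES for the lower values, but 100 mM MES can leave B. subtilis making around a sixth as much mycosubtilin, and much less surfactin. I would then blame acidity for the buffer's effect. A blend might spread that loss everywhere. Slightly looser pH control is the smaller price.

First, I need 20.9 g/L of the free acid in complete medium. I will set each pH at 30 °C, sterilize by filtration, and add three unbuffered flasks for reference.

Next, where is the buffering weak? Capacity equals 2.303 × C × f × (1 − f), with C = 100 mM and f = 1/(1 + 10^(pKa − pH)). Taking the pKa as 7.2, I get roughly 13, 32 and 55 mM per pH unit. My pH 6.0 cultures will therefore probably sag furthest. Actually holding them there would take a titrated reactor, which needs no added buffer.

If I want a second buffer, it must first face MOPS at an identical starting pH. Should the titers disagree, I will grow cultures with and without it under pH control to see whether drift or inhibition is responsible.

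I must also resist stopping on day two. Surfactin can make most of its gain after 48 hours, whereas mycosubtilin can fall in stationary phase. I will follow both, along with biomass and pH, at 12-hour intervals for three days, extending if either is still rising.

Finally, I will recommend a pH paired with a harvest time, weighing titer, product ratio and output per gram of dry cells per hour against the recorded pH curves. Normal growth with less product than the unbuffered flasks would point to the buffer.

The basis for avoiding MES is narrow, and blends and lower doses are untested. I will add MES flasks at pH 6.5 as a separate check on this isolate.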